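**Pre-incubating lignin can cost LPMO activity**

When lignin is the only electron donor for a lytic polysaccharide monooxygenase (LPMO), mixing lignin and cellulose ahead of time can lower the yield. With wheat-straw lignin, phosphoric acid swollen cellulose (PASC) and the fungal enzyme MtLPMO9, holding lignin and cellulose together for 24 hours at 50 °C before adding enzyme gives less oxidized sugar, even with nothing removed. Treating that hold as harmless would make you underrate the lignin or the enzyme. Results differ between labs, so check the effect in your own system.

**Where the electrons come from**

The liquid from soaking this lignin supports oxidation without the solid, because soluble compounds, probably phenolics, supply electrons. Lignin soaked for 24 hours at 50 °C, separated from its liquid and washed twice gives only traces of product. That loss belongs to the whole treatment and cannot be assigned to washing alone.

Why yield falls when nothing is removed is unsettled. One possible explanation is that the warm hold changes the lignin. Another is that the donor stays intact while the cellulose becomes less accessible, for example through coating with lignin.

**Assembling the reaction and testing a hold**

Add unsoaked lignin and enzyme to the cellulose together. Start with 10 mg/mL lignin, 2% w/v PASC and 25 mg enzyme per gram of PASC, for 24 hours at 50 °C and 1100 rpm. This avoids the loss from the hold, but on PASC, expect less product with isolated lignin than with 1 mM ascorbate.

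Compare this assembly with your intended hold in triplicate, with no-enzyme blanks and equal time after enzyme addition. A drop in oxidized sugar beyond the replicate scatter means that the hold costs you yield.

Don't assume that the loss carries over to other lignins, enzymes or celluloses, to shorter or colder holds, or to reactions with added reductant or peroxide.

**When stored or soaked lignin is useful**

Spruce and birch lignins that were precipitated from organosolv liquor, washed and freeze-dried still work as donors after storage. Soaking and washing are also appropriate when the extract or washed solid is what you want to study.

**Choosing the order of addition**

When lignin is the only donor, add it together with the enzyme by default. Accept a pre-incubation if your own comparison shows an equal or higher yield.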